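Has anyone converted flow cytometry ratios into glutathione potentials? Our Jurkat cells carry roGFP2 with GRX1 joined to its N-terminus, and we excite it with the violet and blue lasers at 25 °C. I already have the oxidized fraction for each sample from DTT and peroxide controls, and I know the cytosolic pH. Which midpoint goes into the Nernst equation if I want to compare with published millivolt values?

People usually enter free roGFP2's −280 mV, reasoning that glutaredoxin is only a catalyst, but tethering it alters the sensor protein. Your fusion's midpoint is nearer −290 mV on any instrument, so the usual choice reads about 10 mV too oxidizing.

With oxidized fraction OxD, calculate E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7) mV. Check which midpoints the papers used before comparing. Evidence for the shift is limited, so ideally titrate both purified proteins side by side in DTT redox buffers and use your fusion's fitted value.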